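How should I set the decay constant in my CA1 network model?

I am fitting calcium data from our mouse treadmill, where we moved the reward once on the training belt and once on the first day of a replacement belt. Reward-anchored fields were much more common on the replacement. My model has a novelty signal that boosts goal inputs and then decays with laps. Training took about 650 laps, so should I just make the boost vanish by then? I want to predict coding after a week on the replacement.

Your data cannot show that it decays at all. The replacement was also environment number two, where goal coding can dominate even after matched practice on the same task. Get another reward-move session after 650 laps there, alongside controls retested on the original belt. Fit a decay if the goal fraction heads back toward baseline, and add an environment-history term if it stays above controls. Don't hard-code persistence either. It is thinly documented, on tactile belts, and results conflict across labs for unclear reasons, so measure it on your treadmill.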